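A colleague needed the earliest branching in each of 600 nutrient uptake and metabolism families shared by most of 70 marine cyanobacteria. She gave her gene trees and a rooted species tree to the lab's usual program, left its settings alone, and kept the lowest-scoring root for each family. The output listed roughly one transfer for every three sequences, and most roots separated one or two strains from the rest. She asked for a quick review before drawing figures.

Those lone early strains are probably artifacts. With this much transfer, parsimonious reconciliation pushes roots toward the tips. Raising the transfer cost helps only slightly, so she needs another rooting criterion.

She should apply minimal ancestor deviation (MAD) throughout. For each candidate root, it evaluates 2d(a,i)/d(i,j) − 1 for all leaf pairs, with a the ancestor of leaves i and j and d the path length. The smallest root mean square wins. MAD tolerates transfer and tree error well, although unequal evolutionary rates hurt it.

She should then recount transfers on the MAD-rooted trees. Only families at or below roughly 0.05 per leaf, or 0.1 with nearly flawless trees, should return to reconciliation for their roots. There, loss 1, duplication 2 and transfer 5 works better than the default 1/2/3.

As an indirect check, the ratio of smaller to larger root clade size should approach the species tree's, unless transfers often cross its deepest split. A score a few percent above the minimum is no reason to discard a MAD root.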